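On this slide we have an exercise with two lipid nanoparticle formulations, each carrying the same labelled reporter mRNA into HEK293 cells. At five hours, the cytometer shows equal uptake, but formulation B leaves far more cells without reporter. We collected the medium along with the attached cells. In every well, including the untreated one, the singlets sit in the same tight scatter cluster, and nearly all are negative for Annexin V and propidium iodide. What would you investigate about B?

I would investigate endosomal escape and the timing of expression. You would hesitate if the dark cells had dropped in forward scatter and only an amine-reactive dye vouched for them. Particles can injure cells so that they hold cargo without expressing it, and such a dye can overlook many of those cells. But look at what we were given. The cluster has stayed put, and both damage stains are negative. So take the difference at face value: B yields less expression in healthy cells at five hours. Go ahead and compare escape and kinetics.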